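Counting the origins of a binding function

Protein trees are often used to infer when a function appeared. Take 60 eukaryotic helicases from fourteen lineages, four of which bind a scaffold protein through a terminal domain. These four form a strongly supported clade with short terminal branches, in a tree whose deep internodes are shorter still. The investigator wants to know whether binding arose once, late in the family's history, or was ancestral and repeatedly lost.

Mapping binding onto this tree favors one late gain, but that answer depends on the clade. Faster lineages can attract each other, stranding slow ones together through retained ancestral residues. Neither high support nor survival after dropping the longest branches excludes this. The decisive question is whether divergence, ranked without this tree, predicts membership.

1. Compare each sequence's amino acid composition with the mean by chi-square. A pass speaks only against compositional bias.

2. At columns invariant in all but one or two sequences, count each sequence's unique substitutions. Accept two in a column only when clearly independent.

3. Make 100 random sequences of alignment length with average residue frequencies. Add each separately, run parsimony with 20 random addition orders, and note its attachment, including on group stems. Divergent branches tend to collect them.

4. Delete sequences or groups collecting at least 5%, and repeat for about four rounds. Repetition is essential, because extreme branches hide moderate ones. As chance attachment nears 5%, compare ranks instead.

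5. Redo both measures with each remaining lineage's slowest member, since close relatives mask each other's divergence. Count only single unique substitutions, retaining a few outside taxa to identify conserved columns. Reestimate likelihood branch lengths and compare terminals with internodes.

6. Mark the binding domain and other functional differences on the tree. Shared constraints can also unite unrelated proteins.

If the binders consistently rank slowest, especially with the next slowest lineage as sister, the clade is indistinguishable from artifact. The same holds if they are locally fastest or if function predicts the group, as it does here. Leave gain versus loss open until other genes, indels or intron positions settle the relationships. Extra sites alone may reinforce the bias.

These checks cannot disprove a clade. They rest mainly on experience with one protein, and the cutoff is heuristic, so see whether varying it changes your ranking.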